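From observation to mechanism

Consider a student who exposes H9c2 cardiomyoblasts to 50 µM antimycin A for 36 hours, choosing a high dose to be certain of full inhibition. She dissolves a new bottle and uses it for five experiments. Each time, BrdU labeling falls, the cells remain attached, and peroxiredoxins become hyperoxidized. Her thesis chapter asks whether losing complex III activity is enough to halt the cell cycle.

All five experiments came from one bottle. Antimycin is a fermentation mixture, and at this dose one lot may arrest H9c2 cells while others permit nearly normal growth with comparable hyperoxidation. Saturating the target does not exclude additional activities.

She should test about three lots, spanning two or more suppliers, alongside vehicle, confirm blocked oxygen consumption, and calculate log2(final count/initial count) for each. Her explanation requires arrest with all of them. If any permits division while respiration stays blocked, inhibition alone is insufficient here. Why lots differ remains unknown.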